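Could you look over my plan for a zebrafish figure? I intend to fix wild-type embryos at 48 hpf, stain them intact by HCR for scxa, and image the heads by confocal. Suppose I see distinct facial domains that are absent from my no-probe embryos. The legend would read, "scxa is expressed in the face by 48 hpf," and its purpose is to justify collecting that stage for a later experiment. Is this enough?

Yes. Whole mounts can mislead when a blank stage is used to date onset or order genes. In the E11.5 mouse face, for example, they miss low Scx that unfixed, fresh-frozen sections show by confocal. Your legend, however, rests on a positive signal and claims only presence by 48 hpf. Finding scxa in younger fish would leave that sentence true.

Stain the intact embryos as planned, image the no-probe controls with matching settings, and name the method in the legend. Keep the words "by 48 hpf" and collect that stage.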